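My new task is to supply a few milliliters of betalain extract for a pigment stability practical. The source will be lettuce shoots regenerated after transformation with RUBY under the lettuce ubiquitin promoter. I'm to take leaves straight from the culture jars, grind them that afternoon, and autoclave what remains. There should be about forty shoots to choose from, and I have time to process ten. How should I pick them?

Most people would reach for the darkest shoots, and that is my instinct too. The red is the very compound I'm extracting, so color is a direct guide to which leaves are worth grinding.

Is there anything I would lose by choosing that way? There would be if these shoots had to found lines. With this promoter, lettuce primary transformants that are deep red throughout can grow well and then set little or no selfed seed, and, depending on cultivar, they can die before maturity. For a seed project I would hold on to patchy plants and have wild-type pollen ready for the red ones.

My shoots, though, go from jar to mortar in one afternoon. They never have to establish in soil or flower, and nobody needs their offspring. Giving some of my ten places to paler shoots would only weaken the extract.

I'll choose the ten reddest shoots with a useful amount of leaf, grind them cold, and keep the extract out of the light until the practical.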